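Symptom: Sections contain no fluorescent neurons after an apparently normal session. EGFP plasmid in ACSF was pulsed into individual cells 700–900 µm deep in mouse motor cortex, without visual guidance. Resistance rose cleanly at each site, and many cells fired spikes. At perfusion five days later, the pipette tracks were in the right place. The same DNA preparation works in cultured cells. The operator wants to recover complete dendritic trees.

Suspect the ACSF first. Sodium-rich fills can abolish labelling in this preparation while leaving contacts and spikes looking normal, so good recordings do not clear the solution.

Remake the plasmid at 50–300 ng/µl in potassium gluconate internal solution before trying more voltage, which risks labelling neighbours. Approach only until resistance has risen 8–10%, and require spontaneous or current-evoked spikes before pulsing. Expect roughly one labelled neuron per six penetrations initially. This remedy has not been widely replicated, so verify it in two or three brains.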